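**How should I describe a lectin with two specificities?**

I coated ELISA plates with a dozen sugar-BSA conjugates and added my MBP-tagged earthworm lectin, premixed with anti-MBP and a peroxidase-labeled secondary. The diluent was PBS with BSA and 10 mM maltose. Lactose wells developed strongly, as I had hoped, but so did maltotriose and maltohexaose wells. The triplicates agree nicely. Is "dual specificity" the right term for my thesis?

Most people would trust that maltose to block MBP, but tighter-binding maltodextrins on a surface can still capture the tag. Before claiming anything, switch to maltotriose, which competes about sixfold better. Preincubate for 15 minutes at 10 mM, keep that concentration during binding, and wash with 1 mM.

This is borrowed from limited slide-array experience, so confirm that equimolar MBP alone colors those wells without maltotriose and leaves them blank with it. Real glucan binding could vanish too, and testing for that takes another tag.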